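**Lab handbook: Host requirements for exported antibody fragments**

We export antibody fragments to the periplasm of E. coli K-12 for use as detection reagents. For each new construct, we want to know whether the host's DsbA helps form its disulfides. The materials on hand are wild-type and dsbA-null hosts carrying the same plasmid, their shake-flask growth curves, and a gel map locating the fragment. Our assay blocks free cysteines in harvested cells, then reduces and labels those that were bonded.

The important detail is that the fragment sits in well-aerated cells long before sampling. Some proteins oxidize there without DsbA, hiding its contribution even in perfectly matched flasks. For a stable protein, the reduced fraction is roughly oxidation half-time / (oxidation half-time + doubling time). A five-minute half-time with hourly doubling leaves under a tenth reduced.

1. **Grow both hosts in completely filled, sealed 15 mL screw-cap tubes, alongside an aerated pair.** Use MOPS-glucose at 37 °C. This step matters most because limiting oxygen slows the background oxidation.
2. Inoculate thinly, so most protein is made after oxygen falls. An OD600 of 0.01–0.02 without shaking is a reasonable but untested start.
3. Track growth in spare tubes, since opening admits air. Harvest at OD600 0.4, or earlier if growth plateaus.
4. Immediately transfer 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA, and leave it on ice for at least 20 minutes. Acid halts thiol exchange.
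5. Block, reduce, label and separate the proteins. Normalize label and stain to EF-Tu, GapA, AhpC and GroEL, because using total label would shrink real differences.
6. Divide the fragment's wild-type label-to-protein ratio by the mutant's within each oxygen condition, since sealing also alters metabolism. A reproducible value of at least 1.5 suggests dependence. A vanished spot may mean that reduced fragment was degraded.
7. Check OmpA to confirm that oxygen limitation worked. It should stay oxidized in wild type and lose far more label in the sealed mutant than in the aerated one. Otherwise, suspect trapped air, oxidants in the medium or oxidation during handling.

Evidence for the oxygen effect is limited, so let the paired conditions show whether it applies to your fragment. Filled tubes are not strictly anaerobic, and dependence there does not establish a requirement in air.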